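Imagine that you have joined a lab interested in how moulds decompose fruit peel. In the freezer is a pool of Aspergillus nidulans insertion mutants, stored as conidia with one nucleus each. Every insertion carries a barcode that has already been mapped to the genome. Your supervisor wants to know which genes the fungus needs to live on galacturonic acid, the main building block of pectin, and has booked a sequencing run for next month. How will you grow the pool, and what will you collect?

Go from spore to spore, on agar. I know the shaker is tempting, but barcode counts from liquid mycelium can give replicate fitness correlations of around 0.1. With newly formed conidia from plates, you can plan on something nearer 0.6.

Why? Probably because hyphae grow and fuse without ever remixing, so lucky germlings dominate the biomass. Sporulation puts nuclei back into separate packages that you can stir.

So revive the pool on supplemented rich agar, collect fresh conidia, and save some as your reference. Spread the rest on replicate galacturonic acid and glucose plates. When new conidia mature, harvest and mix each replicate, then sequence. Take log2 of each barcode's final share over its reference share, and average by gene.

Won't poor sporulators drop out too? Yes, but they also drop out on glucose. That is why you demand fitness below −1.5, and fitness over standard error below −3, against both the reference and glucose.

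This advice rests on one species, so pilot it. Check that replicates agree and known pathway mutants decline.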